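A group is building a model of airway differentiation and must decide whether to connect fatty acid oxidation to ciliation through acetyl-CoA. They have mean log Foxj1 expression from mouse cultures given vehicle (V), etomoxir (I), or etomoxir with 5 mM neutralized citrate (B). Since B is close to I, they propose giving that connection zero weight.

Let S be expression with citrate alone. A perfect bypass brings B to about S, so the rescued fraction, (B − I)/(V − I), peaks near (S − I)/(V − I). Citrate itself can block differentiation, perhaps by restraining oxidation. Then S approaches I, and rescue vanishes however much acetyl-CoA arrives. Hence measure S before metabolites.

Test the connection independently by blocking SLC25A1 or ATP citrate lyase, which supply cytosolic acetyl-CoA. Ciliation may decline, though not in every laboratory. Before counting a null against the connection, demonstrate depletion in your cells and attempt knockdown or BMS-303141.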